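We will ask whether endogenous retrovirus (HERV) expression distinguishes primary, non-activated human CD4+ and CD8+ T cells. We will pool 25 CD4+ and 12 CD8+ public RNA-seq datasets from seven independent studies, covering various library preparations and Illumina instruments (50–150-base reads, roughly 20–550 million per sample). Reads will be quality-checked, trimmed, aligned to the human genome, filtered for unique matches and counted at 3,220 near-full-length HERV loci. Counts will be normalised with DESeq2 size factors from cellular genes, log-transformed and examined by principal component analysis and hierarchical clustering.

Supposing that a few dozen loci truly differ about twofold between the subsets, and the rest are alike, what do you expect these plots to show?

Let's put the signal on the board first. Roughly 40 loci shifting by one log2 unit give us about 40 units of squared distance between subsets. If just 1,000 loci shift by half a log2 unit between studies, we get 250. So quite modest technical differences would outweigh the biology.

Are those likely here? Many HERV loci sit in introns or yield scarce, non-polyadenylated RNA, so poly(A) selection versus ribosomal depletion can change their counts severalfold. A 50-base read often can't be placed uniquely in a young HERV where a 150-base read can. Size factors from cellular genes supply one multiplier per sample, so they can't cancel these locus-specific errors. Our roughly 27-fold depth range adds another difference, because shallow libraries give zeros where deep ones give counts, and scaling can't restore them.

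We also need to see how subsets are spread across studies. If some studies supply only one subset, a technical split could look like a CD4/CD8 split.

We should therefore expect the leading components and main dendrogram branches to group samples by study, library preparation and read length, with CD4+ and CD8+ samples from the same study lying together. The true difference may appear on a later component or within studies, so poor separation wouldn't show that it is absent. We should colour the plots by study, drop low-count loci, and test subset with study as a covariate, relying on studies that contain both. If none does, we can't separate the two effects.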